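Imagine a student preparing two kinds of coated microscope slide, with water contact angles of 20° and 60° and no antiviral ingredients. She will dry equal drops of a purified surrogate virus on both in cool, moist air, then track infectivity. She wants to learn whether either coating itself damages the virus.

1. How will her data arise? Each drop spreads, dries and loses infectivity. The 20° slide gets fewer infectious units per area, and she should expect survival there to be around five to ten times shorter.

2. Is spreading responsible? Density sets survival on plain glass, so our money is on it for part of the gap, though we'd also wonder about drying, chemistry and recovery.

3. What should she try first? She should report dose per wetted area and add drops with concentration proportional to footprint. Only a gap that persists, with equal recovery after drying, should go down to coating or drying speed.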